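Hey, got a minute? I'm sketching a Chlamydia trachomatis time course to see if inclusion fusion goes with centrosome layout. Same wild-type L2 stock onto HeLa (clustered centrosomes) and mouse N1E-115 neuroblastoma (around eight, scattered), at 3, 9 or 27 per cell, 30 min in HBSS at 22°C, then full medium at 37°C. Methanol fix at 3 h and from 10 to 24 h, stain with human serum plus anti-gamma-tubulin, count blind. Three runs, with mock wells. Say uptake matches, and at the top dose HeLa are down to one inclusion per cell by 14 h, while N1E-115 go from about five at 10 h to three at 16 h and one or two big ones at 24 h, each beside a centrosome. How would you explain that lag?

Young inclusions ride dynein along microtubules to centrosomes, and they have to touch to fuse. With uptake matched, starting numbers don't explain the gap. Could N1E-115 simply be unable to support fusion, say through missing IncA? That would leave multiple inclusions for good, whereas yours go from five to one or two big ones. Besides, IncA is bacterial, and both lines get the same stock. Their position beside centrosomes shows that transport works too. So the likeliest explanation is geometry. HeLa deliver everything to one spot, where inclusions meet and fuse early, while N1E-115 park them at scattered centrosomes, delaying fusion until growth or movement brings them into contact.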